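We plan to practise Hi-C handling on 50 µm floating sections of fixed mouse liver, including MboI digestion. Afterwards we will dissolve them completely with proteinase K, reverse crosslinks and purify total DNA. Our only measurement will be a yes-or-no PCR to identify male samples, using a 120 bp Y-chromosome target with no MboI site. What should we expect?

Fixation can hamper PCR, but you are reversing the crosslinks and amplifying a short target.

What catches my eye is an enzyme entering a thick specimen, since buried material can escape treatment. MboI digests liver poorly above about 10 µm, even where micrococcal nuclease works, possibly through slower diffusion. That is why contact mapping needs 8–10 µm sections.

Your sections will probably be underdigested too, but that can mislead only if the readout depends on cutting. Your target stays intact whether MboI reaches it or not, and dissolving the tissue releases DNA from every depth. Expect a band from males and none from females, and go ahead at 50 µm with your ordinary PCR controls.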